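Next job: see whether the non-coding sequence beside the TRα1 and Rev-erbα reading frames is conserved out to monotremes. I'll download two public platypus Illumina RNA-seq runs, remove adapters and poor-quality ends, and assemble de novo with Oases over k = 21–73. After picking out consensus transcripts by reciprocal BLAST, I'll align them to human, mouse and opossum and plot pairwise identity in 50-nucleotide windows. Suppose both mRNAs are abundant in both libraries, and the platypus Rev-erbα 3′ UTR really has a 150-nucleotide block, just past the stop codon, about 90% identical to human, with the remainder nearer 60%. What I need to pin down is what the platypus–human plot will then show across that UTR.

The contrast to be recovered is about 5 mismatches per 50-nucleotide window inside the block against 20 outside. Sequencing or assembly errors would need to add roughly 15 per window to erase it. Raw Illumina errors run at around 1% or less, or half a base per window, and abundant transcripts should give tens to hundreds of reads per position, making consensus errors much rarer. Coverage may thin at the extreme 3′ end, but a block beside the stop codon should be well supported.

A misjoin deserves thought because TRα1 and Rev-erbα are transcribed towards each other, so unstranded reads could link their contigs if the transcripts overlap. Such a join would still follow the real genomic sequence, blurring the UTR endpoint without changing identity near the stop codon. A join to a paralogue would need a near-exact shared stretch and is unlikely to persist in a UTR across k values up to 73.

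The remaining limit is resolution. The block is three windows wide, so it can reach its full height, with about 100 sliding positions lying wholly inside it. Local scatter should be roughly 4 percentage points within the block and 7 outside, well below the 30-point contrast. Gaps will make the less conserved region more ragged, but the adjacent coding sequence anchors the alignment of the block.

The platypus–human plot should therefore show a plateau near 90% just after the stop codon, falling over about 50 nucleotides around position 150 to a fluctuating level near 60% for the rest of the aligned UTR. The conserved block will be clearly visible at about its true position and height.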